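Streptavidin-agarose beads with no receptor on them can come out of a binding assay loaded with the growth factor FGF1. Why it sticks is unknown. Because boiling releases bead-bound and receptor-bound protein together, a receptor mutant that binds poorly can look almost normal.

Cartridges of lead-capturing DNA can mislead their users too. In dilute buffer they retain lead even when the DNA has the wrong sequence, since backbone and support supply abundant alternative sites. In each method, material regarded as mere scaffolding contributes a signal of its own, which obscures specific recognition.

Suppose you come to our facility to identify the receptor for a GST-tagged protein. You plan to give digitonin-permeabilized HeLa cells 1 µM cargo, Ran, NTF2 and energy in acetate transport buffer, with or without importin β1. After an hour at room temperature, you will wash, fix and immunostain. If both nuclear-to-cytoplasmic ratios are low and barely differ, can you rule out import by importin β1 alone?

Permeabilized cells contain scaffolding as well. GST fusions can adhere to cytoplasmic remnants much as FGF1 does to agarose. On beads, the extra signal exaggerates binding, but here it swells the denominator, pushing both ratios down and narrowing the gap. You could discard the correct receptor.

We recommend 0.01% Triton X-100 in both reactions to suppress this adhesion. At that concentration nuclei can still concentrate cargo and bar antibodies, and background is slightly lower than with 1% BSA. The benefit hasn't been quantified, so image no blocker, BSA and Triton at identical settings. After the full incubation, apply anti-PARP without the usual permeabilization step. It should stain nuclei only in an additional 0.25% Triton control. Also test a dextran near your cargo's size, then compare receptor conditions in the lowest-background mix that passes both tests.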